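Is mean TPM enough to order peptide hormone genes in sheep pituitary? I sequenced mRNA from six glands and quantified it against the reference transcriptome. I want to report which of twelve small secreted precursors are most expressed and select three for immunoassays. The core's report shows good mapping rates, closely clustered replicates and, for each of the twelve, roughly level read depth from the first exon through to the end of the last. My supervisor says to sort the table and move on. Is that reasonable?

Yes, average the TPMs over your six glands and sort them.

The time to hesitate with small precursors is when a gene has a tall block of reads over a long 3′ untranslated region and only a thin layer over the part that encodes the peptide. Its TPM then exaggerates the coding RNA, sometimes enough to put a scarce product among the winners. In that situation you would rank by depth between the start and stop codons.

Your core's report already answers that concern, because depth is level along all twelve genes. A long untranslated region does no harm when it is covered like the rest: it adds reads in proportion to its length, and TPM adjusts for length. Recounting the coding portions should return broadly the same order, so I wouldn't build another pipeline.

Show the variation between animals beside each mean, particularly if third and fourth place are close, and take your top three forward. Describe the result as transcript expression. Translation, processing and storage also affect hormone levels, which your immunoassays will measure.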